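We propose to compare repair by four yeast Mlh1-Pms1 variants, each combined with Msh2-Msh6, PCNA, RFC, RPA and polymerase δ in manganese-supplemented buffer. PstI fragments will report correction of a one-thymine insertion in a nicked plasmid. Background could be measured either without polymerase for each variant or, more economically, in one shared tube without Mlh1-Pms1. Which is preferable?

Review: The comparison rests on one size measurement in a mixture of related molecules. Species that coincide in such a measurement are summed, to the benefit of the intended one. Chemists overestimate a minor microcystin this way when isomers share its mass and retention time.

Here, unrepaired DNA can join the product bands. PstI nicks its insertion-free strand, and a neighbouring Mlh1-Pms1 nick on the other strand severs it. The shared blank would miss this, so differences in nicking could be reported as differences in completed repair.

Please take the first option. Give each variant a polymerase-free tube retaining Msh2-Msh6 and all other components, subtract its percent cleaved, and show both raw values. Omitting Msh2-Msh6 is no substitute, since this can enhance polymerase δ strand displacement and make you subtract too much. Demonstrate mispair dependence with Msh2-Msh6(F337A), which has lost mispair binding but retains suppression of displacement.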